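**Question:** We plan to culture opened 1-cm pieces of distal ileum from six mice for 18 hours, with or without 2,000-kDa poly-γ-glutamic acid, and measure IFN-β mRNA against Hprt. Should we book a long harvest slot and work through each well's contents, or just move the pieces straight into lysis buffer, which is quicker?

**Best answer:** The quick route samples only what forceps can pick up. Whenever material must be in good shape to be kept, the survivors can misrepresent the whole, and checks on them won't reveal it. Brain imagers meet this logic when they delete motion-spoiled frames: head movement averaged over the remainder looks reassuring because the worst has gone.

Your filter is attachment. Overnight, villi drop into the medium with their epithelium and immune cells. The wall still gives plenty of RNA and Hprt, so you could get a convincing false negative.

Book the long slot. With this agonist, shed villi can hold the entire detectable response. Chill the plate, lift and rinse each piece in cold PBS, and pool that rinse with the medium and a well rinse, using a wide-bore tip. Try 500 × g for five minutes at 4 °C, then lyse the pellet immediately, separately from the wall. Within each mouse, match treated and control pieces for Peyer's patches, since villi from patch-bearing pieces can respond more strongly.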